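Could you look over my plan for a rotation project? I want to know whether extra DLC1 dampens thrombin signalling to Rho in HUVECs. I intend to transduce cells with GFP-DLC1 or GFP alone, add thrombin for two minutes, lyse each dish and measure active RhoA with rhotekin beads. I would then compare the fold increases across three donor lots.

Change the main readout. Overexpressed DLC1 blocks the basal Rho response to thrombin in HUVECs, yet whole-dish pull-downs still show RhoA activation, so your plan would suggest that it does nothing.

Add low levels of the active-Rho sensor dT-2xrGBD and film GFP-positive cells by TIRF, including a GAP-dead R677E group. Capture frames every 10 seconds for 3 minutes before and 12 minutes after thrombin. Normalize each cell to its starting signal and compare at 2 minutes. Base your conclusion for all three donor lots on those traces.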